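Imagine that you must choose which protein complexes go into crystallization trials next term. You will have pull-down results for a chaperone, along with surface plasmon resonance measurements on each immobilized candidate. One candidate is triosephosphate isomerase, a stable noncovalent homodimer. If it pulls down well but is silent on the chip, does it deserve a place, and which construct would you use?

Such measurements report only on the form sitting on the chip. Commercial glutathione S-transferase starts binding truncated prostacyclin synthase once a pH pulse strips half its immobilized signal. That is just one pair, but a similar isomerase would have you abandoning a complex or crystallizing the wrong form. So pulse briefly, verify the halving, and inject chaperone again. Require an unrelated pulsed dimer and an unrelated injected protein to stay quiet. If binding appears and a folded monomeric mutant reproduces it without acid, put that mutant into your trials.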